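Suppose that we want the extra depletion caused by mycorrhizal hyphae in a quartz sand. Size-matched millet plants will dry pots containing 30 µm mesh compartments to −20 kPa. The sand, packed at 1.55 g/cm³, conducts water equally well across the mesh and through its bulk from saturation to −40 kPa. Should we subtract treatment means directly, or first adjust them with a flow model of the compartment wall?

The design measures transport through a partition, and a partition that hampers controls makes any bypass look beneficial. This can happen in drying loam, which probably shrinks from the mesh, leaving water stranded unless hyphae bridge the gap. Subtraction then overstates their help in undivided soil.

For that error to arise, however, the wall must add resistance at the moistures reached. Here it adds none down to −40 kPa, and the pots stop at −20 kPa. Control compartments can give up water as freely as undivided sand, leaving the model nothing to correct.

Direct subtraction is the right choice. Measure each compartment's initial and final water content, average the losses by treatment, and subtract the control mean from the mycorrhizal mean. Report the difference with its confidence interval for this sand and drying range.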